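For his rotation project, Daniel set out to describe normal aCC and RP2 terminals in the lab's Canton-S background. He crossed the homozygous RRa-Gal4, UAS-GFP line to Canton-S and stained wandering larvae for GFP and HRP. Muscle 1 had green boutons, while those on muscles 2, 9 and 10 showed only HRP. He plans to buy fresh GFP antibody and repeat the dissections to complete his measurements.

The green boutons on muscle 1 show that Daniel can already detect GFP. The likelier explanation is his cross, which left every larva with a single driver-GFP chromosome. At this age, one copy typically reveals just aCC, and it takes two to reveal RP2 on muscles 2, 9 and 10. Repeating the same cross should give the same gap, and he cannot assume that stronger staining will fill it.

He should first dissect larvae straight from the homozygous line and process them together with outcrossed larvae of equal age and rearing temperature. For each group, he should record the share of hemisegments with GFP on each muscle and look for the RP2 cell body posterior to aCC. That check is needed because experience with this driver varies between laboratories.

If RP2 appears in the homozygotes, he can backcross the chromosome into Canton-S and make it homozygous again before measuring. His current images should be filed as aCC data. They show neither that RP2 is missing nor that it entirely lacks Gal4.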